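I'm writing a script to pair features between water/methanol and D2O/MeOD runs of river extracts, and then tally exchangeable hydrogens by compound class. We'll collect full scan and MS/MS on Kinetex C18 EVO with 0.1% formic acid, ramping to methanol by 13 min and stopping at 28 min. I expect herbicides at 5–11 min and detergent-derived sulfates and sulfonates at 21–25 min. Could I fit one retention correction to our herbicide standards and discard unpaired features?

That would calibrate one elution regime and apply the result to another. Your standards come off under a changing composition, and your latest analytes under a fixed one. Agreement between two solvent systems on a steep slope says little about the flat part, where much larger differences can appear. The slope probably suppresses them, but we don't know the mechanism.

Here the herbicides would suggest a correction of a few tenths of a minute. The script would then find no partners for many detergent features and delete them, so your tally would underrepresent that class while the alignment looked excellent.

In D2O/MeOD on your column, surfactants with a polar head and long apolar tail can leave the hold up to about 10 min earlier, gathering as sharper peaks around the end of the gradient. Give the script two rules. For gradient features, begin with ±0.4 min. For every hold feature, search from 11 min to beyond its normal time, since some won't move, and look first at 13–16 min. Make sure that MS/MS acquisition covers the same range.

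Add late surfactants to your standards, run them in both eluents, and fit the hold separately. Within the wide window, require accurate mass, corresponding fragments and consistent movement along each homologous series, and inspect unpaired late features before discarding any.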